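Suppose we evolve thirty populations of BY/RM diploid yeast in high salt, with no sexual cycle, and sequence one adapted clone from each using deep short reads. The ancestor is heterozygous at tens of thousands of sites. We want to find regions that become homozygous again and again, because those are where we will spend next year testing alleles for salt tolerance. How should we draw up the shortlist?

Before you overlay the clones, decide which tracts deserve a place on the map. In another hybrid, S288c/YJM789, homozygous tracts with ten or more SNPs stand up when you genotype spores from the same line. Those with fewer, above all two or three, sometimes carry calls the spores don't share, even with good coverage and careful mapping. Some of those tracts may well be real, but would you stake a year on a peak built from them?

So count the SNPs in each tract, keep those with at least ten, and tally how many clones cover each position. Count markers, mind you, and not base pairs. State the rule, since it also removes real small events. Now redraw the map with a minimum of two and see which peaks change.

We are borrowing ten from a different cross and pipeline, so its fit to BY/RM needs checking. Take roughly ten short tracts, favoring those under the changing peaks, plus a few long ones, and sequence all four spores of a tetrad from each clone concerned. True loss of heterozygosity segregates 4:0. Restore the tracts that pass, but test many more before lowering the threshold generally.

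Our shortlist will be the regions that recur among ten-SNP and individually confirmed tracts.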